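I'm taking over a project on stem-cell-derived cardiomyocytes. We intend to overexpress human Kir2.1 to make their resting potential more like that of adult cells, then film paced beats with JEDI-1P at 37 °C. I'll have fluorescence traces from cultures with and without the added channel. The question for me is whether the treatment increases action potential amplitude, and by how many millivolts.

I can't yet assume that equal fluorescence changes mean equal voltage changes in these groups. In HEK293T cells, overexpressed mouse Kir2.1 costs JEDI-1P roughly 15–30% of its response and shifts its midpoint positive. Human Kir2.1 suppresses the related rEstus-NI. Whether this carries over to warm cardiomyocytes is unsettled, but it could hide a real gain in amplitude.

So I need fluorescence–voltage curves at 37 °C, from −120 to +80 mV, in several cells with added channel and several with filler, at equal sensor DNA. I'll confirm the extra current, include high expressers, and compare response size, midpoint and spread. This addresses only the added channel, and an effect of native Kir2.1 levels isn't established.

If the curves differ, I'll try nonconducting Kir2.1-V302M. Distortion that vanishes sends me back to my clamp and the mutant's expression. Distortion that stays means changing sensors. I'd try rEstus2s-A79W and retest, since its protection is established with mouse Kir2.1 in HEK293T cells.

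I'll book the rig first, and keep JEDI-1P if the curves match.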